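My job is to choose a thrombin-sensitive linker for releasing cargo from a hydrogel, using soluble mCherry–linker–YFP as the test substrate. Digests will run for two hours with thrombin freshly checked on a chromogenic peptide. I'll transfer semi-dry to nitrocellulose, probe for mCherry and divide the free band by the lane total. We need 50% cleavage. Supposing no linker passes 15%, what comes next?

Dead enzyme would be everyone's first thought, but the peptide check covers that.

I'm less sure of the division, which treats a unit of signal from a fragment as worth a unit from its parent. Different molecules need not survive a detection procedure equally, and the one that fares worse looks scarcer than it is. Staying within the linear range doesn't help, since a constant fractional loss is perfectly linear.

Here the species at risk is the released mCherry, so the error would make good linkers look poor. I might redesign the whole set with a usable one already in the freezer.

On limited evidence, anti-mCherry blots can put cleavage five to nine times below the figure from the other half of the fusion, possibly because free mCherry transfers badly. A reading of 15% therefore can't yet count as failure.

My next experiment will use the same linkers. I'll run equal amounts of fully digested and undigested substrate beside the samples, and divide the free band of the first by the intact band of the second to get k. With P for product signal and U for uncleaved signal, the corrected fraction is P/(P + kU). I'll confirm the best candidates with an anti-GFP blot and with FRET loss scaled between those two standards. Only if they still fall short of half will I order new linkers.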